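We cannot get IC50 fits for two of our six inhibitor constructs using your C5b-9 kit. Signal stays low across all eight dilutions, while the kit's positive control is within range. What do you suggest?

Most likely those two constructs inhibit completely even at your lowest dose, so the IC50 lies below the series. Rerun them with eight fivefold dilutions, starting at your current lowest concentration, then center a threefold series on the transition. Use low-binding tubes and fresh tips at each step, since carryover can flatten a potent inhibitor's curve.

Include your own serum without inhibitor, because the kit's positive control doesn't test it. If the other four constructs reached full signal with that serum on the same plate, it is fine.

If the signal still doesn't recover, check these in order:

- The sample buffer may be inhibitory, particularly if it contains EDTA or citrate or makes up much of the well. Test matched dilutions of buffer alone, and exchange the buffer if it suppresses the signal.
- The stocks may be more concentrated than assumed, so recheck A280, units and predilutions.
- Aggregates or contaminants may consume complement during preincubation. Look for increased C3a or soluble C5b-9 in serum incubated with the construct, and repurify by size exclusion if either rises.

For now, report the IC50s as below the lowest concentration tested, provided the buffer control is clean, rather than forcing a fit. If the extended curves remain ambiguous, a hemolysis assay gives an independent check.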